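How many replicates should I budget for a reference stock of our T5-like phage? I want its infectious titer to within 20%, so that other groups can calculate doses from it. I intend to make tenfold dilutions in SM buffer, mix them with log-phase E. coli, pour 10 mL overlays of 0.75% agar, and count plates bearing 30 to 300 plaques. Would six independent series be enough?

Every one of those series counts a particle only if it produces a visible patch in a fairly stiff gel. Stiff gels tend to shrink such patches and reduce the number seen, probably by hindering spread from cell to cell. Replication can't average away a loss that all the plates share.

With a T5-like phage, 0.75% agar can show only about a quarter of the plaques that a soft overlay reveals. Your six series could agree beautifully while everyone using the stock added four times the intended dose.

Spend your first plates on the overlay. Start from 0.3% ordinary agar on a 1.5% base, and don't substitute agarose, which at that percentage can give plaques half as wide and about a third fewer. Plate a dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, in three independent trials, keeping host density, volume and incubation constant. Find where softer gel stops raising the log titer, and fix a recipe on that plateau that sets reliably. Then use the scatter between trials in that recipe to calculate how many series you need.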